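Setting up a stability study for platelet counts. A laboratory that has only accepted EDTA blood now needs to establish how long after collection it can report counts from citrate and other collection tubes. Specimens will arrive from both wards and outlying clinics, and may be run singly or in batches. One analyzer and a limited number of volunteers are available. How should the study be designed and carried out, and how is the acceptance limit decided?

Use a paired design, comparing each tube type with its own baseline for stability and with fresh EDTA for bias. Start with 10 to 20 volunteers, then confirm with patient samples, including low counts and known EDTA clumpers.

Count in duplicate immediately, then at 15 minutes and 1, 2, 4, 6 and 8 hours, adding 24 if clinics need it. Stagger donors and run controls throughout. Use separate tubes for each time where possible. Store them upright at room temperature and invert just before testing. If tubes may wait on a mixer, add a paired rotated set, since even gentle rotation clumps platelets in citrate and magnesium sulfate while EDTA counts hold. Include a real clinic journey and a full batch with its usual waiting and mixing time. Multiply citrate counts by 1.1, and check films at baseline and whenever counts fall.

Fix the acceptance limit beforehand from clinical need and biological variation, checking that analyzer imprecision is comfortably smaller. A reasonable choice is a mean change within 5%, with at least 95% of samples within 10%, and an absolute allowance such as 5 × 10⁹/L for counts below 50.

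For each tube type and handling condition, accept the last time before either criterion fails, requiring the mean's confidence interval to lie inside the limit. Use observed times, since a fitted line can hide citrate's steep early fall. Citrate may need counting immediately, in which case clinics will need on-site draws at the laboratory or a validated magnesium sulfate tube kept upright and still.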